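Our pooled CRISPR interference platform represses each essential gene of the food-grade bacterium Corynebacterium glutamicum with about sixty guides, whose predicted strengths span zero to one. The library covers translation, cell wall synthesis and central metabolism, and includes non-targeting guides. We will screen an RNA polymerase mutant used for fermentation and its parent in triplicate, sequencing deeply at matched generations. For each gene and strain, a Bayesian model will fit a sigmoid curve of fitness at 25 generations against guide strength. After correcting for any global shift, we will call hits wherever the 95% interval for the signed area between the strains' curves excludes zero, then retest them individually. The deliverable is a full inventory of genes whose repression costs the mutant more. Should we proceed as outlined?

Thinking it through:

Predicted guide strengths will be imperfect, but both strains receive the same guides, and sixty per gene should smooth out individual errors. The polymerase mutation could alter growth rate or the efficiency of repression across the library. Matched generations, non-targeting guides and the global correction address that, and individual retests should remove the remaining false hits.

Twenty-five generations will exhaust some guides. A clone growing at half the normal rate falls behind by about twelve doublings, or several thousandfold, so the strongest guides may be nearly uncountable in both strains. For a gene with a gradual response, weaker guides will still separate the strains. What about the translation genes in our library, where even slight repression may slow growth sharply? Both curves could lie on the floor over nearly the whole range, leaving any extra cost in the mutant visible only with the weakest guides. A gap of 0.3 across a tenth of the range contributes just 0.03 to the area, which uncertainty elsewhere could swamp. We would preferentially lose genes that were already sensitive and became more so, and they would never reach retesting.

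We should run the screen, but also compare fitted fitness at the weakest covered guide strength, without forcing the curves through zero, and report the union of those hits and the area hits. Several weak guides should agree before we trust a new call. Genes that saturate even there in both strains should be listed as unresolved. I am confident that area alone has this blind spot, though its size in our library is unknown.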